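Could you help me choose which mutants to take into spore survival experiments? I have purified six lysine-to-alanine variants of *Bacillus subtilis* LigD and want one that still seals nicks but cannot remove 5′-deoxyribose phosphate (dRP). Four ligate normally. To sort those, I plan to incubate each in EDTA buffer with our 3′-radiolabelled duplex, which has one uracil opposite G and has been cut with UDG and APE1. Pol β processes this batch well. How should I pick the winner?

Change the reaction before ranking anything, because even wild-type LigD is likely to look defective in it. UDG and APE1 leave a one-nucleotide gap, and this enzyme releases dRP detectably only once that gap is filled. Pol β needs no filling, so it cannot validate your conditions.

1. Rank the variants on a pre-filled nick, where a synthesis defect cannot masquerade as a lyase defect. Anneal two adjacent strands covering every template base. Give the downstream one a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine, then treat with UDG alone.
2. Incubate 1 nM DNA with 60 nM protein for 30 minutes at 30°C, with and without 0.6 mM MnCl₂. Include wild-type and no-enzyme tubes.
3. Add fresh NaBH₄ to 100 mM on ice and run 20% urea-PAGE.
4. Sum the 5′-phosphate, adenylated and ligated bands as P. Calculate P/(P + remaining dRP), correcting for spontaneous loss.

Advance a variant only if it stays near background while wild type clearly works. Check that it still inserts dCTP into your gap with manganese present, since defective synthesis would also confound spore survival.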